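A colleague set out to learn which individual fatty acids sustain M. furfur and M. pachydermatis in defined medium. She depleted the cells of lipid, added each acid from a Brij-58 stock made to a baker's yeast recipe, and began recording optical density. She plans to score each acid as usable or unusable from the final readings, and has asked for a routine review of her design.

The detergent must change before anything is scored. Although Brij-58 works for Saccharomyces fatty acid synthase mutants, starved cells of these two species fail to grow with it even on 1 mM oleic or palmitic acid. She would therefore label good nutrients unusable. Using less Brij does not help, and the faint growth associated with older recipes may have come from residual medium lipids or Tween.

She should remake the stocks with 10 mM acid in 10% Tergitol NP-40, a different product from Nonidet P-40, warming and filtering them. After three days of starvation, she should combine 15 µl of cells, 15 µl of stock and 120 µl of minimal medium per well. The plate then needs 72 hours of shaking at 33°C, with hourly OD600 readings corrected against matching cell-free blanks.

Oleic and palmitic acids should both support efficient growth, while Tergitol by itself should support none. The evidence rests on one strain per species and is thinner for M. pachydermatis, so she should also run both detergents with and without palmitic acid.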